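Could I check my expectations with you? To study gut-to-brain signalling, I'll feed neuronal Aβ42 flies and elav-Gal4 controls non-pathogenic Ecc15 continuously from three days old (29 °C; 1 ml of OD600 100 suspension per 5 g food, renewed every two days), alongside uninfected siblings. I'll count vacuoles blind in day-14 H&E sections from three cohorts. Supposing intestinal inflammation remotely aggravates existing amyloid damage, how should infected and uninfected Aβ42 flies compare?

I start with what the flies will experience. The food contains a heavy dose of Ecc15, which injures the gut epithelium and provokes Imd signalling and reactive oxygen production, usually without killing healthy adults. Renewing it every two days should sustain that stimulus for eleven days. Meanwhile, 29 °C favours strong Gal4-driven expression, so I expect some amyloid damage by day 14 for inflammation to aggravate.

I do wonder whether bacteria could escape a leaky gut and damage the brain directly. To explain a group-wide increase in vacuoles, though, they would have to cross the peritrophic matrix and epithelium, survive phagocytes and antimicrobial peptides, and then breach the glial blood-brain barrier in a substantial share of flies. Ingested Ecc15 generally stays in the gut of immunocompetent adults, and severe barrier failure occurs mainly in flies close to death. I therefore think direct brain infection is an unlikely explanation. Plating haemolymph and dissected brains would be a simple way to support the word "remote".

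I also consider whether chronic infection at this temperature could cause vacuoles regardless of amyloid. It would have to produce a similar increase in the infected elav-Gal4 controls, so your design already tests this. At two weeks, I expect those controls to have few vacuoles and to change little with infection.

If your hypothesis holds, I expect infected Aβ42 flies to have clearly more vacuoles per brain than their uninfected siblings at day 14, with the same direction across the three cohorts. Uninfected Aβ42 flies should fall between that group and the driver controls. The telling comparison is a larger infection-related increase in Aβ42 flies than in controls. I would read that pattern as support for gut infection aggravating amyloid neurodegeneration, with the signal that carries the effect still to be identified.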